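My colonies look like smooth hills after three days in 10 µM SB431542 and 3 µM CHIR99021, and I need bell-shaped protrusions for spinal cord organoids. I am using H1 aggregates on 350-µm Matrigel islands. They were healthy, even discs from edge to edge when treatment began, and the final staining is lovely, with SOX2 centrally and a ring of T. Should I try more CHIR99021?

Raising the dose is the natural first move, but those edge-to-edge discs are the likelier cause. Islands treated after filling up seldom protrude. They make hills that usually stain just as yours do, so your markers cannot show that the density was right.

Keep both doses and seed fewer cells. Look the following afternoon, and treat once most islands are at least roughly half covered while some Matrigel is still visible. Three days later, judge the result from confocal profiles, looking for a distinct central bump surrounded by flat tissue.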